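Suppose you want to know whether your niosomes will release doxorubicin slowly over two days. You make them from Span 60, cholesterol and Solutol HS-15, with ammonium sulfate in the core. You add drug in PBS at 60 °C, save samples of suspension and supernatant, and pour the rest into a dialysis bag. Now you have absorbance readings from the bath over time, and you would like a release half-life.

Before fitting anything, ask how much drug was inside at time zero. Divide the supernatant concentration by the total and subtract from one. If that fraction is small, your curve mostly describes free drug crossing the bag.

And it probably is small. We heat rigid liposomes to let doxorubicin in, but these niosomes let it in at room temperature. Heating lowers their loading, apparently by letting the gradient leak away.

So start again. Put fresh vesicles into 0.1 M Tris at pH 9.0, which should roughly double entrapment relative to PBS. Straight away, mix nine volumes with one of 1 mg/mL drug in saline, and wait about an hour, unheated and in darkness. The evidence here is slim, so measure both recipes yourself, and spin a sample without vesicles to expose any precipitate.

Even now, expect a third or so to remain free. Remove it before dialysis. Remember also that some drug associates without any gradient and may leave at a different rate. Run vesicles loaded with Tris on both sides, plus a bag of free drug, and then interpret your half-life.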